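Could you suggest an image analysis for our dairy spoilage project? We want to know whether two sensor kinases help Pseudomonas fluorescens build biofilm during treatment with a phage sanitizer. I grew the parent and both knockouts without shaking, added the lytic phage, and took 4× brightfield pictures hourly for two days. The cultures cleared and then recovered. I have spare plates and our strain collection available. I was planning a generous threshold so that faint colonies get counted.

Your larger risk may be counting too much. After lysis, cells that make little matrix can gather into big aggregates that the parent never forms. A generous threshold credits these as biofilm and can make a defective knockout look normal. This is known from just one phage in Vibrio cholerae, so first find out whether it happens in your system.

1. Run your strains for the full two days beside a matrix-null strain, each with and without phage. This control matters most, because whatever it forms is not matrix-dependent biofilm. Pseudomonads can have redundant matrix components, so you may need several deletions. A kinase knockout cannot fill this role.

2. Invert the pictures, normalize local contrast, and apply a Gaussian blur. Use a single fixed threshold, then median-filter the mask.

3. Measure connected objects over time, comparing the infected null with the parent's colonies. Pay attention to the biggest objects, which speck removal would leave untouched.

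4. If the null produces large aggregates, set an upper area limit that rejects them but keeps mature parental colonies. Use it for every well. If none appear, you need no limit.

5. Sum the inverted intensity inside the remaining mask to obtain biomass. Tabulate the rejected aggregates as a separate phenotype.

6. Test wells you did not use for tuning. The infected null should read almost zero, while fused parental colonies and tiny knockout colonies should remain. Check that slightly higher and lower limits give the same conclusion, then lock the settings.

7. Confirm the strain order with a matrix stain or reporter, since a filter designed to discard mutant objects cannot establish a defect alone.

If the parent forms a continuous film, or its colonies overlap the aggregates in size, measure labeled matrix instead. For very large genuine communities, also omit local normalization. Fit a Gaussian mixture to the intensities, subtract the lowest component's mean, and threshold at a fixed value.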